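A bead attached to a spinning molecular motor often traces a blob instead of a circle. Researchers who analyse only circles lose many active motors and can underestimate their speed, with nothing in the fitted curves to warn them.

Geneticists lose real deletions in single cells by demanding that every read from the affected chromosome agree, since alignment errors make some look normal. Both filters expect real cases to be neater than many are.

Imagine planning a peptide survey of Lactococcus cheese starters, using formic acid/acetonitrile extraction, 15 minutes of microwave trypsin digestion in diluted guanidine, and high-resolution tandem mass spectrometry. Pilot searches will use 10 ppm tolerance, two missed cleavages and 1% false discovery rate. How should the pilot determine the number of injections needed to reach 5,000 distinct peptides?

That forecast rests on counts taken after a rigid filter, and repetition never restores a class that is excluded every time. Peptides with three or more uncut sites are this survey's blobs and disputed deletions. Omitting them could mean booking needless injections.

In similarly prepared Gram-negative bacteria, such peptides can be the majority, and permitting five missed cleavages typically raises yield about 2.4-fold. Lactococcus needs its own check, beyond the restricted results. Plot all fragmented precursor masses, allow about 6,000 Da with corresponding lengths and charges, and sweep limits from two to five, or beyond if counts still climb. Hold the false discovery rate constant, take the smallest limit near the plateau, and estimate injections from those counts.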